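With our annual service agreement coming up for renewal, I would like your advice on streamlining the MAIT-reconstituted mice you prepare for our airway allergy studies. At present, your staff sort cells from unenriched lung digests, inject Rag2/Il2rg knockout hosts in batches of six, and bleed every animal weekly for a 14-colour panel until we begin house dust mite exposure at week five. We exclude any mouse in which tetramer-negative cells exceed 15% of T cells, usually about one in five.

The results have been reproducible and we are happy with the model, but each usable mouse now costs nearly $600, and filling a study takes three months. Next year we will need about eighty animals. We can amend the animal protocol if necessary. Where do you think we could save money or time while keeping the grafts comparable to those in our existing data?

I would start by replacing the weekly bleeds with one in week four, using viability dye, CD45, TCR beta and MR1 tetramer. This preserves your 15% exclusion rule without changing the graft. Check first that your existing week-four results identify the same exclusions.

To reduce exclusions, pilot 0.1 mg each of anti-CD4 and anti-CD8 intraperitoneally on days 2 and 5 after transfer, then stop. This removes conventional T cells, while even CD4+ and CD8+ MAIT cells should establish in roughly normal proportions. Losing conventional cells could, however, alter your dust mite response.

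Next, we could enrich the lung digests by magnetic depletion of B cells, myeloid cells and other unwanted cells. Shorter sorts should allow batches of twelve or more, donors permitting. Eighty usable mice would take nine batches instead of seventeen, or seven without exclusions. Compare about six mice per method for MAIT numbers, subsets, phenotype and dust mite response, keeping the cell dose and sort gates unchanged and including antibody-only hosts.

I would avoid culture expansion or boosting donors with 5-OP-RU, since both can alter MAIT phenotype and compromise comparability.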